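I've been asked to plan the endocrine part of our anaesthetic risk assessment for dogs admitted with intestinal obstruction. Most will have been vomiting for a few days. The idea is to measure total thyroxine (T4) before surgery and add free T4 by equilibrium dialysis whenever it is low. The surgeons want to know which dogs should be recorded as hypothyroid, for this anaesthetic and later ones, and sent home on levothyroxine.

My instinct is to let dialysis settle it, but I would be ordering it in exactly the dogs where it can mislead. In acutely ill dogs with low total T4, free T4 can be low without hypothyroidism. A label given now could mean needless tablets for life, so the diagnosis must wait for a sample taken after recovery.

Is the preoperative free T4 worth ordering at all? Laboratories differ: reportedly, anywhere from about two-fifths to nearly all such dogs thought to have healthy thyroids test normal. I'll ask ours for its figure in sick dogs with low total T4 that later proved not to be hypothyroid. A figure for all sick dogs would flatter the test by including those with normal total T4. Failing that, I'll tally about 20 cases, followed up regardless of free T4. If nearly all test normal, the assay earns its place.

Surgery will go ahead without waiting. I'll record low results as "thyroid status unresolved" and book retests two to four weeks after discharge.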